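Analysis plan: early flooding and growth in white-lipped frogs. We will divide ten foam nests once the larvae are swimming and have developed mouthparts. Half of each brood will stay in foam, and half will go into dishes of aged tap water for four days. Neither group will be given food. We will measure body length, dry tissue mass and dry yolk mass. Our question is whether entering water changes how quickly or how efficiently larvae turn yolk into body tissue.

Gut inspection will decide which samples can answer this question. Larvae in water that looks clean can fill up on biofilm or debris and pass feces within two days, while their nest mates remain full of yolk. A simple comparison of final masses would credit any gain from that material to yolk.

1. We will sample every brood at division, then both treatments at 6, 12, 24, 48 and 96 hours. Early samples matter because visible yolk may be gone by the second day.

2. Every larva will be photographed from below under a dissecting microscope, with the belly opened if opaque. Yolk, foreign gut contents and feces will receive separate scores, using same-age larvae from the foam as the reference.

3. Conclusions about yolk conversion will rest only on samples preceding the first sign of ingestion. If that period is too short, we will repeat the transfer with rinsed larvae, filtered water and frequent dish changes, and inspect the guts again.

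4. For each brood and treatment, efficiency will be dry tissue gained divided by dry yolk lost, and rate of use will be yolk lost per hour. Yolk inside the gut coils will be separated from swallowed matter, which counts toward neither mass. Cleaning out a gut will not make a late sample eligible, since tissue built from food remains. If ingestion supplied a fraction f of the gain, efficiency would be inflated by 1/(1 − f).

5. We will check whether any size advantage precedes foreign material. If it appears only afterward, or the guts cannot be scored, we will report greater growth in water, with yolk use and incidental feeding both as possible causes.

These are precautions based on limited, qualitative evidence, and our own scores will show whether ingestion occurs here. A full gut would not prove that feeding caused extra growth, particularly as larvae in nests may spend energy making foam.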